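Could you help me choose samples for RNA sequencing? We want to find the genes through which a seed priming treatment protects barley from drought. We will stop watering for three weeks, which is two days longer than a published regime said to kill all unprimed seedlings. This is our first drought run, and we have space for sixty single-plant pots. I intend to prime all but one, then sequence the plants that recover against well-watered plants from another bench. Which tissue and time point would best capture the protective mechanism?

Most people would start by sequencing the primed survivors and calling their expression pattern a protection signature. That presumes priming is why they lived. The published regime may have been tried on very few plants, and in your pots a large share might recover unprimed, despite the two extra days. You would still get a long gene list, but it could simply describe barley recovering from drought. Establish the benefit before paying to explain it.

First, find the number of unprimed plants, n, that the authors tested under conditions like yours. If all died, survival has a one-sided 95% upper limit of 1 − 0.05^(1/n). Six deaths still permit 39%, before allowing for your different soil and chamber. An unstated n leaves the baseline unverified.

Second, and most importantly, reallocate the pots on the assumption that unprimed plants will sometimes recover. Each arm needs about 16p(1 − p)/d² + 2/d plants for 80% power at two-sided 5% significance, where p is mean survival across arms and d is the expected difference. For 50% unprimed and 90% primed, that comes to 26, so randomize thirty to each and intermix them. An unprimed pilot would sharpen the estimate.

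Third, collect and freeze the same small leaf sample from every plant at a fixed point early in the drought. This lets you compare arms without selecting only survivors.

Fourth, after rewatering, score survival and a predetermined injury measure, such as crown browning, in both arms. Plants that green up can still be damaged inside.

Fifth, compare survival between the arms with Fisher's exact test. If priming clearly helps, sequence randomly chosen frozen samples from each arm. If the result is unclear, report the counts and keep the tissue frozen, because you cannot yet describe any expression difference as a mechanism of protection.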